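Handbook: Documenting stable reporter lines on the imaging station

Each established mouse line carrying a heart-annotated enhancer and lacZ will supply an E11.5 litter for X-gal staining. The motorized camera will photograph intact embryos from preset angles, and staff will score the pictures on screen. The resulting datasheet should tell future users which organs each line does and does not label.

1. Capture clear liver views and score them with line names and annotations concealed. Certain supposedly heart-specific enhancers are also active there, so confirming the expected pattern isn't enough. That finding comes from expert scrutiny and one-embryo images, and still awaits quantification.
2. Review lines whose enhancers are accessible in fetal liver first. This is a sensible order of unknown reliability, so don't exempt the rest.
3. Choose a few embryos that still look negative for sectioning. Sections may or may not add anything, and this is how we find out.
4. Embed without xylene, which could remove stain. Use 80%, 95% and three 100% ethanol baths, followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, each for 20 minutes. View 5 µm sections in bright field and with H&E.
5. Run liver-positive and stained nontransgenic embryos in parallel. Only the former should have a blue liver, confirming retention without background.
6. If sections alone detect reporter activity, section such embryos before listing the liver as unlabelled. If they confirm the screen scores, continue photographing with dedicated liver views.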